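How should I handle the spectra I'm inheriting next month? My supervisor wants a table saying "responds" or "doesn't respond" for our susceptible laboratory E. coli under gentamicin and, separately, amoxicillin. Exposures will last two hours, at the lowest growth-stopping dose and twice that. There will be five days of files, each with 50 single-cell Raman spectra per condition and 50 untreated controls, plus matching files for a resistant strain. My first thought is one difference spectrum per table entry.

Each file will sample a mixture of cells. With either drug, a susceptible laboratory E. coli strain yields spectra shifted one way, spectra shifted the reverse way, and unchanged spectra, about half of the total near the lowest inhibitory dose. A mean difference blends all three and comes out too small to represent the responders.

So I'll look before I average. I'll remove background, normalise over 650–1750 cm⁻¹, subtract the matching control mean, and plot treated and untreated cells on the first two principal components. Every drug, dose and day gets its own panel.

If both tails show, I'll train one radial-kernel support vector machine per drug on full susceptible-strain spectra, calling untreated cells "no effect" and inhibited cells "effect". A table entry will be the majority label of five treated cells for gentamicin or eleven for amoxicillin, with equally many controls.

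A weakened mean might still give the right answer. I'll leave out each day in turn, test both approaches on its susceptible and resistant files, and fill the table using whichever makes fewer mistakes.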